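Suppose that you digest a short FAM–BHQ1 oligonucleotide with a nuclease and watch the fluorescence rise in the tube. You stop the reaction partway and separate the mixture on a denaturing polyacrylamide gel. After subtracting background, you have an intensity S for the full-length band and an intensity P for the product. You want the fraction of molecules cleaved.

**Should the full-length band be faint?**

It need not be. Electrophoresis can remove most BHQ1 quenching, so intact probe may exceed half the product's brightness per mole. Chemical modification is the suspected cause.

**Can solution quenching or FRET distances supply the correction?**

No. Both can exaggerate the quenching left in the gel, so you would overcount intact molecules and greatly underestimate cleavage.

**What should you do instead?**

Run equimolar fully cleaved and intact standards on your own gel. Calculate f as cleaved intensity divided by intact intensity, then report P/(P + f × S).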